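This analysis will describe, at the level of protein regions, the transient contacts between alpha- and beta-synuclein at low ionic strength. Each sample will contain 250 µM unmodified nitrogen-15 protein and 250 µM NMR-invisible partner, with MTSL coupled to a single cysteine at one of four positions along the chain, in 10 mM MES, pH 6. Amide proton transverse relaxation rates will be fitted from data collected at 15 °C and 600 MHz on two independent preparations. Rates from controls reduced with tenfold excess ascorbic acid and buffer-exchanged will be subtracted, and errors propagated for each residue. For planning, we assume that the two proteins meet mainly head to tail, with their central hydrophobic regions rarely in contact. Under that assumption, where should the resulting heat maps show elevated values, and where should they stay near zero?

Elevated values should appear in the two head-to-tail corners of each map. Labels in the N-terminal region, roughly residues 1–60, should enhance relaxation in the partner's acidic C-terminal tail, roughly its last 35–40 residues. A C-terminal label should enhance relaxation in the partner's N-terminal region. Values should stay near zero for the central hydrophobic region, whether it carries the label or is being observed, and should be low for head-to-head and tail-to-tail pairings.

This follows because the enhancement falls with the sixth power of distance, so even brief close approaches register while rarely contacting regions contribute little. At low ionic strength, attraction between the lysine-rich heads and acidic tails is poorly screened. Since the label and nitrogen-15 are on different molecules, the subtracted rates report intermolecular contacts.

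Could the cysteine and MTSL themselves reshape those contacts? They would have to disrupt a fold or create an interaction rivalling the charge attraction. These chains are disordered, the observed protein is unmodified, and one small neutral label barely changes a charge pattern spread over dozens of residues. Any local stickiness should be too slight to alter a regional map, and the four positions provide a cross-check.

We will therefore read contiguous stretches above the propagated error, reproduced in both preparations, as regions of transient contact.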